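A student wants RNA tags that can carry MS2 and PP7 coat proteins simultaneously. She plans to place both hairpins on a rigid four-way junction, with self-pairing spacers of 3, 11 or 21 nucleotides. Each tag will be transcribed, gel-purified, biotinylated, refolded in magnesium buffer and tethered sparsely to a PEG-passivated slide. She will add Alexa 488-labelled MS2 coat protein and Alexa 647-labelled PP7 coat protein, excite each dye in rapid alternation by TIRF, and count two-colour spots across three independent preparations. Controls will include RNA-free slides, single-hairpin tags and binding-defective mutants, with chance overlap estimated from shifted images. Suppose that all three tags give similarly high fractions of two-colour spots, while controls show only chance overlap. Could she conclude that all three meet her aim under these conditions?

A two-colour spot means that both dyes occupy the same diffraction-limited area, so the question is whether that could happen often without one RNA carrying both proteins. Unrelated neighbouring tags could do it, but sparse tethering and the shifted images address that. Proteins sticking to the slide, to each other or to the wrong hairpin would show up in the RNA-free, mutant or single-hairpin controls. The single-hairpin tags would also expose spectral bleed-through.

The proteins might instead take turns on a tag that can hold only one. That could mislead in images collected far apart, but these coat proteins normally remain bound much longer than a rapid excitation cycle. Mutually exclusive binding would therefore give mostly one colour at a time. Energy transfer between the dyes could dim Alexa 488, but that would tend to hide double occupancy, and Alexa 647 is excited directly.

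The strongest alternative is that self-pairing spacers join two RNAs during refolding, with each binding a different protein. Sparse tethering would not separate such dimers. However, pairing within a strand is generally favoured, and even a population made entirely of dimers, with each RNA independently choosing one protein, would give at most about half two-colour spots. Explaining high fractions would require extensive multimerisation, to a similar degree with spacers of 3, 11 and 21 nucleotides despite their very different pairing strengths. A minority of dimers could inflate the percentages, but is unlikely to produce the whole result.

Finally, similar fractions might conceal different affinities if the proteins are near saturation. That would limit ranking the tags, but her aim only requires that each can carry both.

I am reasonably confident that the remaining risk of false double occupancy is small. She can conclude that all three tags meet her aim under these conditions and go ahead as planned.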